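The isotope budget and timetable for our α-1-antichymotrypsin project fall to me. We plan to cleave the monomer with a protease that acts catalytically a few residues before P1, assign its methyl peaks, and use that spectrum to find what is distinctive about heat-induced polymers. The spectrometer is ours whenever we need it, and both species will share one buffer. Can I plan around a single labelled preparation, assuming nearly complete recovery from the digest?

Magnet time normally dominates a schedule like this, but we have unrestricted access.

My estimate depends on a high-yielding shortcut giving the same molecule as the state I want to represent. When a benchmark is chosen for ease of production, its structural compromises are easily forgotten, and they resurface as apparent novelties in the material under study.

Cutting before P1 shortens the strand available to sheet A. The polymer could then look less like the inserted state than it is, and I would have spent all the label before finding out. In α-1-antitrypsin this is established: Glu-C cuts four residues early and displaces methyl peaks around the base of the sheet by up to 0.3 ppm. Whether our serpin responds as strongly needs testing.

For antitrypsin polymers, the reference should be cut at P1–P1′ with chymotrypsin, even though covalent complex consumes much of the protein. I should budget for an equally costly reference, without assuming that the recipe transfers. First I will pilot enzymes suited to our loop on unlabelled protein, confirm P1–P1′ cleavage by mass spectrometry, and measure the recovery of free monomer. That figure will set the isotope order. The efficient digest can still supply the assignment sample, but I will reserve separate protein for one two-dimensional spectrum of the P1–P1′ product. I will schedule overlays against both references before any interpretation, and attribute differences seen only against the shorter strand to the cut.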